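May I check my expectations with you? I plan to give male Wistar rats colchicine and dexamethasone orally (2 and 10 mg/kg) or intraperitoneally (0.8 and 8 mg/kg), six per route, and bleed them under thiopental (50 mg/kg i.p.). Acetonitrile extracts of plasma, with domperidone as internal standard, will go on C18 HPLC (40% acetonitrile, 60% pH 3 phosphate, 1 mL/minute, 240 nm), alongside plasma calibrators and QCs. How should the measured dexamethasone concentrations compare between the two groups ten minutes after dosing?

Let's start with what reaches the blood in ten minutes. The oral dexamethasone dose is only 25% larger, and it must leave the stomach, and dissolve if suspended, before much is absorbed. The intraperitoneal dose immediately meets a large, well-perfused surface. With comparable formulations, that head start should easily outweigh the dose difference.

Now we should ask whether the peak is really dexamethasone. Thiopental will be present at roughly tens of micrograms per millilitre, will extract into acetonitrile and absorbs at 240 nm. Calibrators made from unanaesthetised animals' plasma would miss it, and co-elution could swamp the difference between routes. But at pH 3 thiopental is un-ionised and appreciably more lipophilic than dexamethasone, so on C18 with 40% acetonitrile we expect it to elute later. Its metabolite pentobarbital could run closer, but little forms this quickly, and it absorbs weakly at 240 nm in acid. Interference is therefore unlikely to decide the result. One plasma sample from a rat given only thiopental will check the drug and internal-standard windows, and show how long to run so that the late peak doesn't enter the next injection.

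So we expect measured dexamethasone to be clearly higher after intraperitoneal dosing, plausibly severalfold as a rough estimate, with oral values lower, more variable and possibly near the quantification limit. We should keep the timing of anaesthesia the same in both groups, and read the difference as faster early absorption, since one time point cannot establish overall bioavailability.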